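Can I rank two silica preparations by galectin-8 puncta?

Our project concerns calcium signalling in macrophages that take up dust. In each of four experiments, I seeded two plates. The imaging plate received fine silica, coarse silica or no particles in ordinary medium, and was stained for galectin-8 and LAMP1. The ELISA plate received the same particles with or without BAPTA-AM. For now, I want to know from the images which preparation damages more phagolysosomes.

Best answer: Galectin-8 can depend on local Ca²⁺ signals to reach damaged membranes, so its counts can mislead when the compared cells differ in calcium buffering. Your chelator went only into the ELISA plate, and every imaged cell was in ordinary medium. Galectin-8 is therefore a suitable, sensitive marker for this comparison.

Count positive compartments per cell with the same detection settings throughout. Within each experiment, subtract the particle-free mean from the mean for each silica preparation. Then compare fine with coarse silica as four paired replicates, and report the difference with its confidence interval.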